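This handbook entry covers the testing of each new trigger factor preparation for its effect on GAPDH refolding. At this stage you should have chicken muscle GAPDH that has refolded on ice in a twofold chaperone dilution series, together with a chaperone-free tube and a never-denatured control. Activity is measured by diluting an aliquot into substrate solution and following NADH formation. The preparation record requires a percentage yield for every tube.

1. Assay the tube with the most chaperone first, allowing up to an hour initially. Its subunits may already be close to native, but repeated capture by trigger factor delays their assembly, sometimes for over ten minutes.
2. Use the same dilution and enzyme concentration for all tubes, with generous substrate. Assembly speed depends on concentration, and the reaction must outlast the delay.
3. Record from mixing until well after the slope stops growing. Never substitute initial rates, which overlook more folded protein the more chaperone a tube contains.
4. Fit the steepest sustained linear section of each recording. A shared time window fails because the control reaches full speed early and chaperone-rich tubes reach it late.
5. Subtract the blank slope from every fitted slope, divide by the corrected control value, and multiply by 100. This yield includes subunits that were ready to assemble when sampled.
6. Enter the result as a minimum if substrate depletion or product buildup interrupts the acceleration, because full activity was never observed.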